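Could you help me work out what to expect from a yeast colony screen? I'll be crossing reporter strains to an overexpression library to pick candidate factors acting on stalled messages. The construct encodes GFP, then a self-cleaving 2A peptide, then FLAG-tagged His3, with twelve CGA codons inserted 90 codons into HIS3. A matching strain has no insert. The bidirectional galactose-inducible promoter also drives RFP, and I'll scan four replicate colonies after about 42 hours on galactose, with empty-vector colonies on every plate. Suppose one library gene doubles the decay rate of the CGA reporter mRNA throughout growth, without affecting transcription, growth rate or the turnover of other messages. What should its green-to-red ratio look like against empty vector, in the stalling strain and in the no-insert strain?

The 2A peptide releases GFP before the ribosome reaches the CGA codons, so green fluorescence tracks how much message is translated, while RFP corrects for induction and colony size. Could destruction of the stalled protein lower the signal too? That acts on the His3 fragment, which GFP has already left. Reduced initiation could dim GFP in other hits, but your gene acts through decay.

With transcription unchanged, doubling the decay rate halves the steady-state mRNA, and 42 hours is ample for GFP to reflect that. After background subtraction, expect a green-to-red ratio about half that of empty vector in the stalling strain, and unchanged from empty vector in the no-insert strain.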